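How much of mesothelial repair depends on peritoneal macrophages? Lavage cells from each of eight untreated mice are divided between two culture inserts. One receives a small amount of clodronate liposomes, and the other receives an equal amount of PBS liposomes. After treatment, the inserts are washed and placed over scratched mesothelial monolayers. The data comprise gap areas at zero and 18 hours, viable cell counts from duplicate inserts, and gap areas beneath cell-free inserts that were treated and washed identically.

We can derive the comparison by listing every route from treatment to closure. Write the treatment effect as

D = P + E + R,

where P comes from losing peritoneal macrophages, E from changing macrophages elsewhere, and R from direct effects of leftover reagent.

After intraperitoneal injection, E cannot be assumed to vanish. Lymph carries liposomes to the bloodstream, and as little as 0.0625 mg removes most of a mouse's Kupffer cells in a day. Omental macrophages seem to be affected as well. Since initially TIM4-negative cells repopulate the liver, a normal late count cannot exclude E. Such experiments call for tissue sampling over time and an independent test such as rescue.

Here, however, the donors were untreated and the liposomes went into inserts. The system contains no circulation, liver or omentum. Thus E = 0, and the standard paired analysis follows.

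1. Confirm from the duplicate inserts that viable macrophages were lost while other lavage cells were preserved. This ties P to the intended population.
2. For every well, calculate closure as C = 1 − (area at 18 hours / starting area).
3. For each donor, calculate D = C(clodronate) − C(PBS liposomes). Pairing removes baseline differences between mice.
4. Calculate the same difference for the cell-free inserts to estimate R. Effective washing should leave it near zero, so that P = D. Otherwise, subtract R and include its uncertainty.
5. Average the eight donor differences. With negligible R and roughly normal differences, the 95% confidence interval is the mean ± 2.365 × s/√8, where s is their standard deviation.

An interval wholly below zero supports the conclusion that peritoneal macrophages promote closure in this culture system. The measurements already collected are sufficient to make that comparison.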